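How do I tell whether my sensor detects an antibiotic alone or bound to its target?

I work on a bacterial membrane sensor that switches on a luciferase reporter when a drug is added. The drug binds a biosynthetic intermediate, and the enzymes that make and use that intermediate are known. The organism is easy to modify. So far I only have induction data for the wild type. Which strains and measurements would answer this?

The usual move is to overexpress an enzyme that uses up the intermediate and take dimmer cultures as the answer. Unfortunately, that can remove about half the signal through a general effect, with no loss of growth or viability. Dimming alone tells you nothing either way.

Look instead for a change in sensitivity that is specific to your drug. While little target is occupied, complex ≈ [drug][target]/Kd, with Kd the dissociation constant, so cells with more target should need less drug.

Start by making the intermediate build up, for example by knocking out its main consuming enzyme. Use a pathway model, if one exists, to pick a change that leaves adjacent intermediates alone.

Next, titrate the drug in mutant and wild type, staying below inhibitory levels and reaching saturation where you can. Drug-free wells reveal whether the intermediate signals by itself. Record luminescence/OD once it first settles, perhaps after half an hour.

Look at the unscaled plateaus before setting each strain's minimum to 0 and maximum to 100. Fit y = 100/(1 + (EC50/dose)^h) for the midpoint dose EC50 and slope h. An extra sum-of-squares F test tells you whether separate midpoints fit better than a common one.

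Then comes the part that matters most. Do the same with drugs that trigger your sensor through another target, and with a related sensor. A catalytically dead enzyme is no substitute, because the activity itself may cause the general disturbance.

Finally, complement the knockout, and retest with the sensor on an independent promoter if it is autoregulated.

A sideways shift with preserved shape and unmoved controls supports target dependence, though not direct binding. Lower plateaus across drugs, with superimposable scaled curves, point to a general effect.

Support comes from a single organism, results elsewhere are uneven, and some pools, such as lipid II, resist manipulation. Check that yours really changes before trusting a negative.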